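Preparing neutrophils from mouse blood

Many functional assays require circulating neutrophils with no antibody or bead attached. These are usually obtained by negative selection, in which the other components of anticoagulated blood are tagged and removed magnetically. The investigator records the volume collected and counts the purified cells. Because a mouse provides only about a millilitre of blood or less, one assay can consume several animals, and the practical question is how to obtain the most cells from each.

Yield can be improved by depleting the donor's platelets before blood is drawn. Platelets frequently adhere to mouse neutrophils, and the resulting aggregates are recovered poorly, probably because selection removes them. Low-speed washing leaves attached platelets in place, while mobilizing drugs alter the population without preventing the loss.

Under an approved protocol, give about 2 µg/g of anti-GPIbα antibody intravenously, several hours to a day before terminal bleeding. Verify a platelet fall of more than 90% with a separate marker such as CD41. Treated animals bleed easily, and those expressing human FcγRIIA must be watched for shock or thrombosis.

Yield may double or triple, with no reported harm to later assays, although the evidence is limited. Pilot the procedure against an isotype control, calculating both yield (purified cells per mL of blood) and recovery (purified divided by starting neutrophils). Adopt it if recovery improves without CD62L shedding or increased CD11b.

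Depletion is unsuitable when aggregates are already scarce, when native complexes are the subject, or when the donor must also provide platelets.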